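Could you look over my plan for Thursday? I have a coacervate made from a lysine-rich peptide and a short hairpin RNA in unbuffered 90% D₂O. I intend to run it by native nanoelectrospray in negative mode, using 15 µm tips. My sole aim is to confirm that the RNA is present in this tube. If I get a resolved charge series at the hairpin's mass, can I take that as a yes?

Yes, and you can keep the plan as written.

These conditions cause trouble when someone wants to know about the peptide, or about the proportions in a mixture. With wide tips and no buffer, 90% D₂O wipes out the negative-ion signals of many peptides and proteins, so a tube full of peptide and RNA can look like RNA alone. Someone asking about the peptide would need H₂O or positive mode.

You are asking only whether the RNA is there. Hairpin RNA stays readily detectable in this solvent, and none of your conclusions rests on a peptide peak. Losing those peaks can even help, since they might otherwise mask the RNA.

Load the 15 µm tip, acquire in negative mode and assign the RNA's charge states. Calculate the mass from that series and compare it with the expected value, allowing for deuterium uptake and any sodium adducts. There is no need to prepare a second sample in ordinary water. If the peaks are resolved and the mass fits, write down "RNA present" and consider the job done.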